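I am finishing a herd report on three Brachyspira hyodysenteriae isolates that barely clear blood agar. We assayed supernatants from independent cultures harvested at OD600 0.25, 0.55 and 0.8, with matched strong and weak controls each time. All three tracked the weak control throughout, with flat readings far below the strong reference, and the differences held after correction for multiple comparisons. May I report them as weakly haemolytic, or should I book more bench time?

Haemolytic activity in this species can rise with culture density differently from strain to strain. That makes a weak call unsafe when it rests on plates and an early harvest alone, because an isolate may catch up with the reference by about OD600 0.55. Your harvests already reach that density and go beyond it, with matched controls and no sign of a rise. Go ahead and report all three as weakly haemolytic, stating the densities tested. No further assay is needed, although the label does not establish whether they cause disease.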